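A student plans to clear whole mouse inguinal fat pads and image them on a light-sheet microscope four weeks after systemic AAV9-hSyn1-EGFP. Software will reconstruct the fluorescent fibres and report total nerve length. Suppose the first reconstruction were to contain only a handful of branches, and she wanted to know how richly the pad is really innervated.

**Most people would first add anti-GFP staining. Is that enough?**
No. This vector can miss tyrosine hydroxylase (TH) and CGRP axons here, and the antibody does not recover them, whichever microscope is used.

**How can she tell whether hers does?**
Results vary between laboratories, so she should co-stain pilot pads for GFP, TH and CGRP, alongside a saline control, and look for marked axons lacking GFP.

**Which vector should she then use?**
She should keep hSyn1 if both classes are covered. Otherwise she should test EF1α, changing nothing else, and adopt it if it labels the missing classes.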